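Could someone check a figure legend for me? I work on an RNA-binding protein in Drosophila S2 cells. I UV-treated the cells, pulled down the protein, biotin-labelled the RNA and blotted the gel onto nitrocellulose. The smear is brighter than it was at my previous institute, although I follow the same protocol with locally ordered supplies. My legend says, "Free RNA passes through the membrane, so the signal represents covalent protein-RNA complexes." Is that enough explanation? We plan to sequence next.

I would write, "Transfer enriches for crosslinked RNA, with a product-dependent remainder of non-crosslinked RNA." Some nitrocellulose holds RNA even from cells that never saw UV. That often accounts for somewhat less than a tenth of the smear and sometimes for a fifth or more, so your new supplies could explain part of the brightness.

The essential addition is a no-UV lane. Pull down from equal quantities of treated and untreated S2 cells, and label both by ligating biotinylated cytidine instead of the RNA adapter. Run them side by side, dividing the material between your former membrane and the one you intend to use for libraries. Develop by chemiluminescence.

Using the same unsaturated exposure, box the area you would cut out in each lane and calculate:

R = (UV signal − local background) / (no-UV signal − local background)

Roughly 1/R of your smear does not depend on UV. Look into an R below about five, though that threshold is informal. If the no-UV smear fades on the other product, suspect the membrane. If both lanes are faint, check crosslinking and recovery.

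Also look for foreign sequences in your input libraries, which get their adapters after transfer and readily pick up RNA supplied with the membrane. Passing that check says nothing about retention, since a cleaner product can hold more sample RNA.

Don't discard anything over the image alone, as this background usually has little effect on eCLIP profiles. First build libraries from both membranes. Compare their peak fold-enrichments over size-matched input, the significant peaks recovered, and the enrichment of abundant and repetitive RNA families. Differences no larger than those between replicates on one product suggest that retention is harmless.

These expectations rest on limited evidence, and the mechanism is unsettled. Your membrane may retain almost nothing, while the reassurance about sequencing may not apply if you skip input normalization.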